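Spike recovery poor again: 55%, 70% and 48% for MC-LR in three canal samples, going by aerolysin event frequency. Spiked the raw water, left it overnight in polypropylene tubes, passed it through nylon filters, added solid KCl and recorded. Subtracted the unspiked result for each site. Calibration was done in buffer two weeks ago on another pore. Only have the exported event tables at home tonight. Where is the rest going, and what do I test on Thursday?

My best bet is adsorption to the nylon filters and polypropylene tubes, both of which can take up MC-LR. However, a calibration from another pore in clean buffer could also explain much of the gap, so some of it may not be missing at all.

Tonight, recalculate the rates per second of open-pore time, excluding clogs and long gaps, with the same event cuts as the calibration. Compare open currents, depths and dwell times too. Shifts suggest a salt, pH or pore difference, while an unchanged population arriving less often fits either loss or reduced capture.

On Thursday, I would work in this order:

1. Run a fresh standard on that day's pore. If it is also low against the old curve, calibration is a large part of the problem. Repeat it between samples.
2. Spike canal water after filtering and adding KCl. Low recovery here indicates a matrix effect. Match pH and conductivity to the standard, and make up to a known final volume, since solid KCl adds roughly 3% at 1 M and over 10% at 4 M.
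3. Spike clean water in glass and compare unfiltered and nylon-filtered portions, salted identically. If nylon loses toxin, try glass fibre or regenerated cellulose, discarding the first millilitre or two.
4. Compare spiked clean water held overnight in polypropylene and in glass, set up on Wednesday if you can. If the tubes lose toxin, switch to amber glass.
5. If those pass, compare raw canal water spiked overnight with some spiked just before filtering. Extra overnight loss suggests particle binding or biodegradation, so filter promptly and keep samples cold and dark.

If pore time is short, do the first three. Should the matrix effect persist, quantify by standard addition on a single pore or clean up on C18. Save aliquots in glass for LC-MS or ELISA, which can confirm whether the toxin is physically gone.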